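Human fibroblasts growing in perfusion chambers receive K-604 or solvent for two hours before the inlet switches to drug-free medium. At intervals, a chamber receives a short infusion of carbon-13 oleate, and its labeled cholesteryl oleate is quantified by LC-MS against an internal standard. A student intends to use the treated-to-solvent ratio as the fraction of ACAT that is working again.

**Does that ratio measure enzyme recovery?** No. Cholesterol gathers around inhibited ACAT and fuels an overshoot when the drug leaves, whichever instrument detects the ester.

**What should the student do?** Lyse chambers in CHAPS at each time, dilute into phosphatidylcholine–taurocholate micelles carrying excess cholesterol (1.8 mM), and add labeled oleoyl-CoA. Divide ester formed per minute per milligram by the matching solvent value.

**Won't detergent and dilution erase the inhibition?** K-604 inhibition remains detectable. Verify this with several doses in chambers harvested before the switch.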